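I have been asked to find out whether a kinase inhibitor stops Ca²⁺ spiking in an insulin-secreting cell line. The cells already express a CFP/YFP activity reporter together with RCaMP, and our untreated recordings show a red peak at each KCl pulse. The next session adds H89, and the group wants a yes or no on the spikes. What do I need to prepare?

H89 may weaken Ca²⁺ entry, and RCaMP, with a Kd near 1 μM, can stay flat through small spikes. I therefore need sister dishes expressing RCaMP plus YC-Nano50, whose Kd is about 50 nM. I'll leave out the activity reporter there because it shares YC-Nano50's colors. Both sets get identical pulses, with and without H89. I'll score spikes from the yellow/cyan ratio, counting reversible, pulse-locked rises that exceed buffer-only exchanges. If only YC-Nano50 responds, my answer is that spikes persist in parallel cells and RCaMP misses them.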